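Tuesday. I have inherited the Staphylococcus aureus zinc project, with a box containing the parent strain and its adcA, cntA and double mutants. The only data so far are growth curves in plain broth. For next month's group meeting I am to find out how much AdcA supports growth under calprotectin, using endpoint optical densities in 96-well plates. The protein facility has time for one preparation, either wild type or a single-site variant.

My instinct is to request the zinc-only variant, but what would the cells experience? Manganese and iron would stay free, and they probably interfere with zinc capture by staphylopine. That is the route my adcA mutant relies on. Despite binding half as much zinc, the variant could give me a defect that native protein would not. I will request wild type.

I will use 38% tryptic soy broth in buffer with about 2 mM calcium and 1 µM each of added manganese and zinc. Topping up manganese could bring the same trouble back. Doses should range from harmless to strongly inhibitory for the parent. After subtracting blanks, I will calculate R as density with protein over density without, then 1 − R(mutant)/R(parent) at each dose.

If that is near zero, I will check whether the double mutant fares worse than both singles, which would mean overlapping functions. The interference explanation is unproven and thinly supported. With more protein, I could compare both variants at equal concentration and titrate manganese and iron separately, keeping those results apart.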